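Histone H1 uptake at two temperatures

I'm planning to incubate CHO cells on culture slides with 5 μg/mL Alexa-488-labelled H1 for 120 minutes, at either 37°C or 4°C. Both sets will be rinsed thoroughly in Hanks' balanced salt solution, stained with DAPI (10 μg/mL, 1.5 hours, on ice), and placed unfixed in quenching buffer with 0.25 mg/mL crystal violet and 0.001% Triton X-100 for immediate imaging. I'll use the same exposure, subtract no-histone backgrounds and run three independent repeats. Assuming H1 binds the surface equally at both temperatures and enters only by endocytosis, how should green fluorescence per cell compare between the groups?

Endocytosis proceeds at 37°C and essentially stops at 4°C, while crystal violet quenches the surface-bound H1 that both groups share. Could the Triton let histone or quencher through the membrane? At 0.001%, it is roughly 16 μM, over tenfold below its critical micelle concentration and well below usual permeabilising levels. Imaging is immediate, and free histone has already been rinsed away, so leakage is unlikely to affect the comparison. The DAPI step on ice also holds trafficking still in both sets.

Green fluorescence per cell should therefore be much higher at 37°C, appearing as cytoplasmic puncta, with the 4°C cells close to background apart from a little unquenched surface signal.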